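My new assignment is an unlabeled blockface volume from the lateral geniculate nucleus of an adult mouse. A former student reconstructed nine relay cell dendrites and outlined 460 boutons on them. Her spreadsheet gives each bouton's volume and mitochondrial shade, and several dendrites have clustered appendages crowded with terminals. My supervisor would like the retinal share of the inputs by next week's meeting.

It is tempting to filter the spreadsheet for "large" and "pale," but that could also collect F2 boutons. These terminals of interneuron dendrites reach retinal sizes, and their mitochondria are not reliably dark. The crowded appendages may hold triads, where I would expect the worst overcount.

So I need to reopen the images. I will take every pale or ambiguous bouton, however small, and page through its full surface. If it receives a synapse besides making one, it goes down as F2. I will follow the others back, rejecting those on dendrites with presynaptic sites and accepting those on axons whose mitochondria stay pale. Anything I cannot follow remains unresolved.

With R accepted and U unresolved, my putative retinal share runs from R/460 to (R+U)/460. I will also split it by branch order and dendrite type and record how many pale boutons were F2.

Published experience is inconsistent, so I will ask a colleague to grade confirmed interneuron terminals blind. Any unscreened number I show next week needs a warning that it may include them.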